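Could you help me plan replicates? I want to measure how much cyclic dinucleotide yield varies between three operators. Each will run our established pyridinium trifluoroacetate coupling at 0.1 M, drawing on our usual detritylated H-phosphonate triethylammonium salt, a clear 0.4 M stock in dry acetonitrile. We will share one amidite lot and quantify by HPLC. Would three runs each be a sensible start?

You begin downstream of the normal deprotection, so I looked for any incidental benefit of that step that you might be missing. Acid and pyridine can help a poorly soluble H-phosphonate salt into acetonitrile. Without them, such a salt can couple badly despite added activator, and your replicates might just record how much solid each person got to dissolve.

For that to happen, there has to be undissolved substrate. Yours is already in solution at four times the reaction concentration, and your established method supplies its own activator, so keep the coupling as it is.

Three runs each will give a rough first estimate. Have everyone do one run on each of three days, rotate the order, and compare the differences between operators with the scatter within each person's runs.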